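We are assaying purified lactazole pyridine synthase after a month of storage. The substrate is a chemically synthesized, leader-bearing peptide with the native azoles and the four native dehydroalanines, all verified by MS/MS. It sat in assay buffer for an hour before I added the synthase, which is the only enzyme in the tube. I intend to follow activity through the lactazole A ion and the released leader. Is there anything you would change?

Go ahead as planned. Late addition of the synthase matters when an active dehydratase is working on the peptide in the meantime, because a fifth serine then loses water and the macrocycle comes out 18 Da light. Your tube contains no dehydratase, and synthesis has already fixed the native pattern.

The product's neutral mass is therefore the substrate minus the leader amide minus 18.011 Da, giving m/z 701.20 at 2+. Follow that ion alongside the leader, and confirm its retention time and fragments with authentic lactazole A.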